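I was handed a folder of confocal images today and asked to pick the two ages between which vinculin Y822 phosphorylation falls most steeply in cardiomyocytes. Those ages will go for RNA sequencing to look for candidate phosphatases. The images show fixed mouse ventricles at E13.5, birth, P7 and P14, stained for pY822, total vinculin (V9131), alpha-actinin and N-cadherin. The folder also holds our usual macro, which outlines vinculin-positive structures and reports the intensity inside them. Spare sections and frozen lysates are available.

The sequencing choice rests on which pixels get counted, so I should start with that macro. It assumes V9131 sees all vinculin. In developing mouse heart, though, pY822 lies mostly in cytoplasmic puncta that this monoclonal misses, perhaps because a changed conformation hides its epitope. I would be picking ages from whatever remained after discarding most of the signal.

I'll outline whole cardiomyocytes from alpha-actinin instead, working in single planes and keeping the interiors. With thresholds set from negative controls, I'll measure background-subtracted mean pY822 over that area and average it per heart. N-cadherin will give me junctions for a separate junction-to-cytoplasm ratio. I won't divide by V9131, since it reports a different pool.

I still need evidence that our puncta are authentic. They should vanish in newborn Y822F sections. If I can't get those, phosphatase treatment and a second phospho-antibody offer weaker support.

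Before naming two ages, I'll run the lysates on a denaturing blot and check that the phospho-band divided by the total band falls over the same interval.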